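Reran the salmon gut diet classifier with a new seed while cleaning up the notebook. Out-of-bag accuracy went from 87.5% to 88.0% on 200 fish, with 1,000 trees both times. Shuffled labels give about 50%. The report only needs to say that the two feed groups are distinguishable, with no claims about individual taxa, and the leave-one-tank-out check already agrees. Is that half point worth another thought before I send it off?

No, send it off. Half a point on 200 fish is one fish, 176 correct instead of 175, which is ordinary variation when a new seed changes the trees. Both runs are far above the shuffled baseline, and your leave-one-tank-out check covers the main concern, that the model might be recognising tanks.

Fix the seed in the notebook and quote that run. You could write, "The two feed groups were distinguishable by random forest (out-of-bag accuracy 88%, versus about 50% with shuffled labels; 200 fish, 1,000 trees), and leave-one-tank-out validation supported this result."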